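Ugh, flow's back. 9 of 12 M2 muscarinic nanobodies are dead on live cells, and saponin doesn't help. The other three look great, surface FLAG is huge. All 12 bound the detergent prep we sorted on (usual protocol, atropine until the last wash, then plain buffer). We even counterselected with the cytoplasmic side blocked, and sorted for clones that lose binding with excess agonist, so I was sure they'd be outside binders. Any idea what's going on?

I suspect many of the nine are outside binders that need atropine-bound receptor. Atropine may have survived that last wash, so your agonist sort could have selected clones that lose binding when it's displaced. Or empty receptor may adopt a different shape in detergent.

Restain live cells with no ligand, atropine itself (an analogue may fail), an agonist and two dissimilar antagonists. Preincubate with 10 µM ligand for 30 minutes on ice, then keep 5 µM through staining, washes and acquisition. Include a working clone and ligand-matched untransfected cells. Confirm any rescue by titrating nanobody with and without ligand, and keep those clones as candidate allosteric modulators.

If that fails, there are two other candidates:

- They may bind too weakly to survive washing, so try 1 µM or tetramers.
- They may need detergent-exposed surfaces or different glycosylation. Test the same prep in nanodiscs, where lost binding points to detergent.

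If you need binders to empty receptor, carry on with your three, or re-sort an earlier pool on ligand-free cells.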